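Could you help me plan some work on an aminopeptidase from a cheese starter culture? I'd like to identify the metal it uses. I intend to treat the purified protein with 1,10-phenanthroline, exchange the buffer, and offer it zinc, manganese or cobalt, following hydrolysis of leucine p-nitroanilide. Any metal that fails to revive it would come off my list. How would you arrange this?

Add an EDTA arm before eliminating anything, because the chelator can decide whether activity returns. The isolated peptidase domain of the collagenase ColT recovers with zinc plus calcium after overnight EDTA, but not after phenanthroline. Results vary between labs, and for your aminopeptidase this is a risk to check.

Treat solvent-matched portions with EDTA, phenanthroline or neither. Desalt, then assay each without metal and with your candidates, singly and combined. Judge recovery against each portion's no-metal rate. If only one chelator permits rescue, use that one to draw up your list.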